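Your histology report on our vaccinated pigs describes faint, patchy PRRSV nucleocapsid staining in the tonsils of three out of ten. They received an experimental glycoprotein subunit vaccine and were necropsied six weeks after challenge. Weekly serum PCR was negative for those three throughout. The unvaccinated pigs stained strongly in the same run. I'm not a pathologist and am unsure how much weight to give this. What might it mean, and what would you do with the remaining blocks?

Those three may have had a low-level infection that serum PCR missed. Your vaccine contains no nucleocapsid, so genuine staining points to challenge virus, and PRRSV can persist in tonsil for months. Weekly bleeds can also miss brief viraemia. I'd treat it as unconfirmed, though, because tonsil crypts are prone to background, and the strong controls only show that the stain worked.

The quickest check is a routine nucleocapsid antibody ELISA on stored pre-challenge and final sera from all ten. Seroconversion would strongly support infection.

From the blocks, I'd repeat the stain on two or three levels, alongside an isotype control and known PRRSV-negative tonsil, and have them read blind. Real signal should sit in macrophage cytoplasm and be absent from both controls. I'd then run in situ hybridisation on adjacent sections, including the other seven vaccinates. RT-qPCR on block scrolls is a cheaper alternative, but fixation makes negatives less convincing, so use frozen tonsil if you have it. Ask for a fresh blade per block to prevent carryover.

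If RNA or serology confirms it, report these pigs as infected without detected viraemia, which still suggests useful vaccine control and doesn't establish that they were contagious. If both are negative and the staining doesn't hold up, call it background.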